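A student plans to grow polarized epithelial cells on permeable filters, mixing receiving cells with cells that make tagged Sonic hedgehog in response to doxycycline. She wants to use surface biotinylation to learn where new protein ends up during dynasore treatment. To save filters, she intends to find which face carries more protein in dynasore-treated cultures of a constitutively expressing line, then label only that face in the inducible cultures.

Question 1. Can the constitutive line tell her which face to label?

Only once she has shown that the two lines agree. In Drosophila wing discs under a Dynamin block, constitutively expressed, cholesterol-modified Hedgehog-GFP accumulates on basal membranes and also forms puncta. The same protein switched on with the block reaches receiving cells mainly as puncta, with no basal accumulation to be seen. Sampling just the basal surface there underestimates arrival. Her protein, cells and inhibitor all differ, so the fly pattern gives her a reason to check, without predicting her result.

Question 2. How should she set up the experiment?

First, she should add doxycycline and dynasore together, so that tagged protein is made during the block. Producing cells should carry a fluorescent marker. Dynasore will act on them too, so she should confirm that they still make and release the protein.

Second, she should include cultures without doxycycline and cultures given vehicle in place of dynasore.

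Third, she should biotinylate the apical and basolateral faces on separate, matched filters, keeping a total lysate sample from each. On parallel filters, she should stain the tag in permeabilized cells and image the entire monolayer in steps of about 0.5 µm.

Fourth, she should process several constitutive and induced cultures with the same block, labeling and detection settings, and compare their basal membrane signal.

Question 3. Would a weak basolateral band mean that little new protein had arrived?

It would not be enough to show that. Biotinylation reports accessible protein on the labeled face, from producers and receivers alike. It misses protein on the opposite face and any inside cells, whereas the stacks can reveal receiving-cell puncta at every height. She should budget filters for both faces and for full-depth imaging, and base her answer on cultures induced as the block begins.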